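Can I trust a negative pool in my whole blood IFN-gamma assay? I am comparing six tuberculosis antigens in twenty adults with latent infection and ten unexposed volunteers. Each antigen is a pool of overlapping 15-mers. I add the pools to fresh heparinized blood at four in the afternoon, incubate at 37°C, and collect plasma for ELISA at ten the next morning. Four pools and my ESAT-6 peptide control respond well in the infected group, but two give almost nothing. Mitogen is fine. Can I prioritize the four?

Yes, go ahead. The setting in which I would distrust a silent peptide pool is diluted whole blood cultured for about a week. That response relies on continued stimulation of dividing cells, and the peptides probably get degraded before they have done the job. Recombinant protein is the better choice for those long cultures.

Your incubation lasts eighteen hours, and peptides work well over that interval. Your ESAT-6 control also shows that an antigen in the same format can stimulate cells under your conditions, which mitogen alone could not tell you. You have no reason to buy proteins.

Subtract each person's unstimulated value, set positivity thresholds using the unexposed volunteers, and rank the pools by response frequency and size. Report the remaining two as showing little recognition overnight, bearing in mind that short assays mainly detect circulating effector cells.

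Reports of the week-long problem are preliminary and not all labs see it. If you ever extend the incubation, first check a known antigen as both peptides and protein at both durations.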